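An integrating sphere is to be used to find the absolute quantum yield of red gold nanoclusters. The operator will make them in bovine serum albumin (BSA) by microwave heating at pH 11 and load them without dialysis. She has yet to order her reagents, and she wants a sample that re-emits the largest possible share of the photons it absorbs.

**1. Will any BSA do, given an absolute measurement?**

No, because grade changes the sample itself. Among Sigma-Aldrich's non-defatted products, ≥96% gives about 30% lower quantum yield than ≥98%, the default for use as supplied.

**2. Is buying fatty-acid-free protein enough?**

No. Supplementing it with palmitic acid lifts its yield by around a quarter.

**3. What should go into the sphere?**

She should use clusters grown in that supplier's defatted ≥98% BSA with six equivalents of palmitic acid, adding 62 µL of 15 mg/mL ethanol stock per 40 mg protein before or immediately after synthesis.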